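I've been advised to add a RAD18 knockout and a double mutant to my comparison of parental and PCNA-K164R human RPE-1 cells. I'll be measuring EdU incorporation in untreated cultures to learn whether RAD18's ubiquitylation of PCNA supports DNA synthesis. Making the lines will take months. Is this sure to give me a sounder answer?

Yes, it tests an attribution you would otherwise just assume. With two lines, every consequence of K164R gets counted as lost ubiquitylation. In undamaged fission yeast, that overcounts: K164R slows total synthesis, yet Rad18 deletion doesn't. Not all labs find the same, and human cells need their own check.

Assay independent cultures of all four lines, separating entry into S phase from progress through it. Any extra K164R defect will remain unexplained. Make the lines, and count only the deficit common to both single mutants, provided the double incorporates no less than K164R.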